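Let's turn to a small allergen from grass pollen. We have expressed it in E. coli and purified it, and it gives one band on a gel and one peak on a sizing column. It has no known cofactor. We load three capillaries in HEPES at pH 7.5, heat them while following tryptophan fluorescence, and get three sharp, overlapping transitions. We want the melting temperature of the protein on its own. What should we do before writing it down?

Split the stock, treat half with Chelex chelating resin, and melt the halves side by side. Even a protein with no known metal site can collect zinc from reagents or equipment on its surface histidines and carboxylates. Metal that binds the folded state raises Tm, and neither a clean gel nor a sharp curve will warn you.

Fresh resin is alkaline, so wash it in assay buffer until the pH holds. Use about 50 mg per mL, mixing gently for an hour, and treat protein, buffer and any ligand separately. Remove the resin, move to metal-free plastic, and recheck pH and concentration. Run triplicates at matched concentration and ramp rate.

Now subtract the treated Tm from the untreated Tm. If the gap clearly exceeds your scatter, suspect metal. About 1 mM EDTA should give a similar drop, a second treatment should add nothing, and one equivalent of the suspected metal should raise Tm again.

I can't tell you how often this happens, which is why you measure it. Report the treated value and state the treatment.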